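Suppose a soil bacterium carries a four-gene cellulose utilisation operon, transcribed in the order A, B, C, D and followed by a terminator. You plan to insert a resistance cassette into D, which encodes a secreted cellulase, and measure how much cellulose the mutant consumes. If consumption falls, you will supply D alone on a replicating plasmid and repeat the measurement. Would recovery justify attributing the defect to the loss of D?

The answer follows from what each strain contains.

Start with the mutant. An insertion destroys its target gene and can also shut off later genes on the same transcript, which is called polarity. In general, then, a defect could reflect loss of the target protein, loss of downstream proteins, or both.

Next add the plasmid. Complementation separates those possibilities provided that only the target protein comes back. That condition can fail. In a Clostridium cellulolyticum cipC insertion mutant, a plasmid carrying only cipC also restores the downstream protein Cel48F. An empty vector supplies neither protein, so it cannot show which one matters. This is why complementing a potentially polar insertion calls for an immunoblot of downstream proteins in the complemented strain.

Now apply the reasoning to this operon. For a silenced protein to return, there must be a gene after the insertion on the same transcript. Here A, B and C come before the cassette, and D is last. There is no downstream gene to silence or restore, whatever the mechanism of restoration might be. Ordinary complementation therefore answers the question.

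1. Confirm the position of the cassette by PCR, and sequence the plasmid copy of D.
2. Prepare the wild type, the mutant, the mutant with empty vector and the mutant with the D plasmid.
3. Grow replicate cultures from equal inocula on the same batch of cellulose, maintaining plasmid selection where needed.
4. Measure residual cellulose at matched times, and subtract it from the starting amount to obtain consumption.
5. Check that the empty-vector strain keeps the defect, and compare the complemented strain with both it and the wild type.

If the D plasmid restores consumption and the empty vector does not, attribute the defect to the loss of D and report the rescue without further blots.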